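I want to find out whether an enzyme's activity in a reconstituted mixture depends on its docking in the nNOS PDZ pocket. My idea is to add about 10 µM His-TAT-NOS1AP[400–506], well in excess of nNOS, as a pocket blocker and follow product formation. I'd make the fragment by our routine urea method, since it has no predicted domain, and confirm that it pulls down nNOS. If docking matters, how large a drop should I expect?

I should expect a small drop at best, even if docking is essential. Denaturing preparations of this fragment compete for the pocket about thirtyfold more weakly than native ones. My pulldown would still look reassuring, as no-wash binding is only about threefold weaker. I could easily end up concluding that docking is irrelevant.

With fragment in excess and no rival ligand, occupancy is roughly T/(T + Kc), where T is fragment concentration and Kc is its competition constant. Native material, with Kc around 1 µM, would fill about nine tenths of the pockets at my dose. At around 30 µM, it would be only a quarter. Competition from the enzyme will lower both figures.

So I'll make the blocker natively, following a working lysozyme protocol. I'll titrate it against nNOS and a fluorescent pocket probe, read polarization, and fit Kc using the probe's affinity for that nNOS batch. Then I'll set the dose from the measured Kc, allowing for the enzyme's competition, and interpret activity only at doses that fill the pocket.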